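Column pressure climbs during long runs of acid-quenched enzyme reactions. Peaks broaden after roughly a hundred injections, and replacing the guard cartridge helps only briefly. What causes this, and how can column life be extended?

The likeliest cause is acid-denatured protein fouling the guard and column inlet. It can keep precipitating while samples wait in the autosampler.

- Chill quenched samples for 15 minutes, spin at about 15,000 g for 10 minutes and transfer the supernatant, or use a 0.2 µm filter plate.
- Reduce enzyme and BSA. If fouling persists, use acetonitrile precipitation (dilute before injecting) or solid-phase extraction, checking analyte recovery.
- Fit an inline filter and, for reversed phase, end each gradient with a high-organic wash.

To locate the blockage, compare pressure with and without the guard. If the column itself is restricted, wash out salts and backflush to waste, if the manufacturer allows. Replace it if peaks stay broad. If pressure also climbs without injections, replace the aqueous mobile phase.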